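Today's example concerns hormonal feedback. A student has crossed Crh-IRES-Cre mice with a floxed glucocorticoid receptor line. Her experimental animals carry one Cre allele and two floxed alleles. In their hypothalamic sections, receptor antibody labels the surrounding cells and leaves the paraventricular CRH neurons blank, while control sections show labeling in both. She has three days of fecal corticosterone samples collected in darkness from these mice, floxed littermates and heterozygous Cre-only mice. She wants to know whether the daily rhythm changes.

Can she analyze the animals she has? Think about when a single Cre allele lets us down. Pair this driver with floxed Bmal1, and one copy can leave the protein in the very neurons you meant to strip of it. The hormone rhythm looks normal, and you wrongly dismiss the gene. That calls for two Cre copies and homozygous Cre-only controls. Laboratories do not all find the same thing, which is why you should stain every new pairing of driver and allele yourself.

Now look at her sections. The receptor is already gone from the CRH neurons, and the labeled neighbors show that the antibody worked. A second copy would cost her more breeding and fix nothing.

So she keeps Cre heterozygous and proceeds. For every mouse and day, she divides mean corticosterone at circadian times 10–18 by the mean at 22–6, taking 12 as subjective dusk. She compares genotypes with the mouse as the experimental unit and assesses peak clustering with a Rayleigh test. Her conclusion must allow for CRH cells elsewhere, which also express Cre.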